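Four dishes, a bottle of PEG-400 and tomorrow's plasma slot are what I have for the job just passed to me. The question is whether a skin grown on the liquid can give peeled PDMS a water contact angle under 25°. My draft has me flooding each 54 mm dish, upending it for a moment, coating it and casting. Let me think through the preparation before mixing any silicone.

Upending for a moment risks all four castings. With so little draining, PEG thicker than about 50 μm ends up incompletely skinned, and I would peel off water-repellent silicone.

The dishes need an hour tilted upside down under vacuum. I will weigh them empty and drained, accepting up to about 77 mg on a 54 mm floor, which is 30 μm. Thinning the layer without vacuum might not suffice. Tomorrow I will drain first, then run argon, about 200 nm of ethylene plasma polymer and a final argon treatment before casting.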